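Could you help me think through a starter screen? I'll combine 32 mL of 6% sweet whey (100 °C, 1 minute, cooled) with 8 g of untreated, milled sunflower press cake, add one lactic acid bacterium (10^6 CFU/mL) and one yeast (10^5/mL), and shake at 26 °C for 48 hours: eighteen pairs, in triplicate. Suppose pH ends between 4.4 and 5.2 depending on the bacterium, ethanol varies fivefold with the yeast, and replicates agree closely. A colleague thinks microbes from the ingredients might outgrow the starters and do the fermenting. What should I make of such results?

Your colleague's concern starts from something real: the press cake is untreated, so it brings its own microbes, and the brief whey boil may leave spores. Suppose the cake carries roughly 10^3 to 10^5 CFU/g. At 8 g in about 40 mL, that gives 200 to 20,000 per mL, so your bacteria would start some fifty to several thousand times ahead. Residents would need a much heavier load or a sustained growth advantage to take over.

Your results would test that directly. Every flask receives the same ingredients, so if residents did the fermenting, the pairs should finish much alike, or scatter without regard to inoculum. Instead, pH follows the bacterium, ethanol follows the yeast, and replicates agree. Residents could still contribute, particularly in flasks ending near pH 5.2, where acid suppresses them less, but that would not explain the pattern.

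I would read these as real starter effects and use them to shortlist pairs for this substrate, remembering that the ethanol is what remains after consumption and evaporation during shaking. An uninoculated flask would show the background activity, and if this is intended as food, check the finalists for Enterobacteriaceae and Bacillus cereus. Neither step is a reason to discount the ranking.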